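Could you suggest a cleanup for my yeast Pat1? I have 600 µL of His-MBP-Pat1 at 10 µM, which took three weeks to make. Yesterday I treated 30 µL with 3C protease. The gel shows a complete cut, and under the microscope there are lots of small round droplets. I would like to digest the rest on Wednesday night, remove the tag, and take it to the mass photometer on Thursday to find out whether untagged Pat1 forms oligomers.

The standard cleanup is to raise the NaCl, dilute a few times and spin, but that could send most of your Pat1 into the pellet. Its condensates resist salt and glycerol, and they form at submicromolar concentrations, so even a fivefold dilution to 2 µM is unlikely to clear them. They do yield to arginine. Drop the overnight wait as well, because day-old droplets need more arginine than fresh ones, and fibrillar material may never come back.

1. Leave the main stock tagged. Digest a small portion at 10 µM in 25 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP.

2. Less than an hour after droplets appear, split it and add pH-adjusted arginine to 0, 50, 100, 250, 500 and 750 mM. Equalize the volumes, and include a high-salt tube and a glycerol tube for comparison.

3. Look at each tube's contents under the microscope, save some unspun, and spin the remainder. Load equal volumes on a gel and divide the cleaved Pat1 band in the supernatant by the unspun band. Take the lowest dose with nearly full recovery. Published support is limited to imaging, so let this gel decide.

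4. Test 3C at that dose. If it cuts, put the arginine in before the protease on Thursday morning, so your scarce protein never has to condense. If it does not, cut without arginine and add it within the hour.

5. Keep arginine in the tag-removal column buffers and the final spin, since taking it away can restart condensation. Save all fractions until you have found Pat1.

6. Measure that afternoon. Dilute immediately before each acquisition, and give the blank and calibrants the same residual arginine.

7. Repeat at a second residual level, because arginine may loosen real oligomers. Look for aggregates and, if possible, compare binding activity with Pat1 that never condensed. Losing the droplets does not establish that the protein is native.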